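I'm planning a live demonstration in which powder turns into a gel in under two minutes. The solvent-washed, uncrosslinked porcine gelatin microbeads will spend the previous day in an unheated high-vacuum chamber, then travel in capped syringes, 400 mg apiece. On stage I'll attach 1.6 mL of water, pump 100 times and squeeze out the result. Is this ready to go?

Your act depends on a dry material taking up water almost instantly. That ability can change with the drying method, even when the powder is perfectly dry, and a performance with no slack exposes any lag.

These beads stick together under shear only after their surfaces hydrate. Yours would probably spend many of the strokes just getting wet, leaving the audience with a softer, less convincing gel.

Change the chamber step, because high vacuum slows wetting and gelation even when it is unheated. Spread the beads thinly somewhere ventilated for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Before packing, confirm a steady mass and check that a spare pinch swallows a 20 µL drop in about a second. If only vacuum-dried powder is available, add its water backstage an hour before you pump.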